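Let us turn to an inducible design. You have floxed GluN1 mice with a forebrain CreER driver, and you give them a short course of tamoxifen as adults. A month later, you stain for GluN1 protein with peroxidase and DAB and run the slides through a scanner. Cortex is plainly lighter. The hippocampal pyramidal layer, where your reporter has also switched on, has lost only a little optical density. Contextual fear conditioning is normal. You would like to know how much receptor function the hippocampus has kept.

Many of you will say nearly all of it. Yet you could be missing NMDA currents in about half those neurons. Cre acts one nucleus at a time, and your scanner measures a nonlinear deposit in a crowded layer, where dark cells probably cover for blank ones. The mouse may manage the task with the neurons it has left. Could you count reporter cells instead? That may overshoot, because one recombination lights a cell up and it takes two to knock it out.

So here is the habit to learn: ask each neuron, yes or no, whether it has the current. Keep those answers separate, because averaging makes patchy loss look like uniform weakening.

Let the reporter tell you where to look. Cut slices from several induced mice and floxed controls at the age of testing, and cover each relevant subfield and layer. Hold cells near −77 mV, with no magnesium, 15 µM glycine and GABA receptors blocked. Collect spontaneous excitatory events, then wash in 20 µM NBQX. Do slow events survive, and then disappear in 50 µM D-AP5? That is a yes. Were there only fast events, all removed by NBQX? That is a no.

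Now check yourself. Practically all control cells must say yes. A cell that was silent from the start cannot count as a no. And if you take the twenty largest events over two minutes before the drugs, your negative cells should show quicker rise and decay.

Divide negatives by cells tested. Give the animal count and an exact binomial interval, allowing for cells that share a mouse. For a margin d around an expected fraction p, budget 3.84p(1−p)/d² independent cells, which is about ninety-six for ten percentage points around one half.

Remember that this measures synaptic receptors. Also, the evidence behind "about half" is thin, so only your own count can give the fraction in your mice.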